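When can I trust a reference signal? With the calcium dye Fura-2, dividing the signal at one wavelength by that at another supposedly cancels fading. Yet the two can fade at different speeds, so the resting ratio wanders and peaks come out too high or too low.

On blots, total GSK3β supposedly provides a fixed standard for its phosphorylated form. Yet the inhibitor CHIR99021 can deplete the total, for unknown reasons, and inflate the ratio. Either way, a change in the standard gets attributed to the thing being measured.

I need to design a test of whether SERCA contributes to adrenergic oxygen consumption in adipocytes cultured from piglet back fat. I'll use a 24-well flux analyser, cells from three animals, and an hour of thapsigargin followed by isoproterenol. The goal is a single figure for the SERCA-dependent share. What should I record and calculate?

My standard would naturally be respiration just before stimulation. Like the resting dye ratio it may have wandered, and as with GSK3β the inhibitor could be responsible. The analogies give no direction, but in mouse UCP1-knockout brown adipocytes thapsigargin can push resting respiration up and leave the peak where it was. If pig cells follow suit, I'd count that entire push as lost response and overstate SERCA's share.

I therefore need readings before thapsigargin, at the end of its hour, and at the isoproterenol peak, with vehicle wells alongside. Plotting the full traces should expose any shift. My figure will be one minus the drug-to-vehicle ratio of rises, each measured from the pre-drug level. Drug-only wells won't be subtracted, since that assumes the two effects add. If only the rise from the post-drug level shrinks, I haven't shown dependence.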